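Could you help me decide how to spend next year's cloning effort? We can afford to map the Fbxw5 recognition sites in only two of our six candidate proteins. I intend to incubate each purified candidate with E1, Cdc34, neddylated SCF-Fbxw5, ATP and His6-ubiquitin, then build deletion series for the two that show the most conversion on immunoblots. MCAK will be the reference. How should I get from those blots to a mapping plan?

Make the selection with untagged ubiquitin, or you could spend the year on the wrong pair. Your own reference shows the risk: SCF-Fbxw5 modifies MCAK weakly with His6-ubiquitin and much faster with untagged. Whether your candidates suffer likewise is unsettled, so normalizing to MCAK is no dependable correction.

Start with the conditions that suit MCAK: 75 µM untagged ubiquitin, 0.2 µM substrate, 170 nM E1, 0.25 µM Cdc34 and 0.05 µM neddylated ligase, with ATP for 15 minutes at 30°C. Take earlier samples too, and give every candidate a reaction lacking ligase. Blot for the candidates themselves, and compare the fraction converted before the reactions level off.

Carry the same ubiquitin into the mapping. You will be interpreting a weakly modified fragment as one that may have lost its recognition site, which is another substrate comparison.

A clear ligase-dependent ladder with the His6 stock would show that a protein can be modified, but a faint one shouldn't cost it a place. Order primers for the two that perform best with untagged ubiquitin.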